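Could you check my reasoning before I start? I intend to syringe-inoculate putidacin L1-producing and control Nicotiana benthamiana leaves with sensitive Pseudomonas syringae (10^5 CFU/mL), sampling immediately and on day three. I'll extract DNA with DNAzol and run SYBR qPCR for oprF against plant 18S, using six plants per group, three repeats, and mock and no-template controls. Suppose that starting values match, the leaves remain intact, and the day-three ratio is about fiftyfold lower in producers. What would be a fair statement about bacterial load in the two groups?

Your ratio depends on oprF copies tracking bacterial numbers, so I would start with what the extraction does to each sample. DNAzol is a guanidine and detergent reagent that readily lyses Pseudomonas in well-ground tissue. Leaf phenolics, polysaccharides or residual reagent can reduce recovery and inhibit PCR, but both groups have the same intact leaf matrix, and the 18S reference absorbs much of any shared loss. A fiftyfold difference is about 5.6 cycles, which would require a large, oprF-specific bias in producers alone. Matching starting values argue against that, and intact leaves mean necrosis is unlikely to have eroded the 18S denominator. A dilution series in leaf extract would confirm linearity, while your mocks and melt curves will reveal any SYBR background.

Putidacin itself has a second opportunity to act when grinding releases it onto the bacteria. That could exaggerate protection in a plating assay, but here the lysis reagent denatures it, and a cell killed during extraction still contributes its genome.

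The reverse concern is that bacteria killed in the leaf leave amplifiable DNA. Your inoculum is low, however, so its remains should be small beside three days of growth in controls. Dead cells could make up a larger share of the producer signal, which would make the difference in living bacteria greater than the one you measure.

Your reasoning holds. A fair statement is that, from equal starting inocula, putidacin L1-producing leaves carried about fiftyfold less P. syringae on day three, roughly 1.7 log units, measured as bacterial DNA relative to plant DNA. That supports strong suppression of bacterial accumulation by the producing leaves. Report it as qPCR-estimated load rather than CFU, and use the comparison with day zero to say whether the population in producers still grew.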